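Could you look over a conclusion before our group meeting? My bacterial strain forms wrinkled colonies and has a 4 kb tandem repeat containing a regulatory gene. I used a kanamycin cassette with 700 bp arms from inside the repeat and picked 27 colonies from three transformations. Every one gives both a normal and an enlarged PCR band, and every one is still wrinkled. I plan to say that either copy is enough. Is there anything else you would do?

Assign every insertion to a copy before making that claim. Your two bands appear whichever copy was hit. Recovery can strongly favor one, so all 27 clones may retain the copy that causes wrinkling.

Run a primer downstream of the cassette site against a primer upstream of the whole duplication, then against one bridging the repeat junction. An enlarged product in the first reaction marks copy one, and in the second marks copy two. Make sure both repeats are still there.

Colonies from one transformation may be siblings, so aim for about a dozen independent isolates. If both knockouts appear and both remain wrinkled, you can say that neither copy is individually required.

If one never appears, stop picking and try an arm anchored in sequence unique to its position, though that may also fail. Alongside this, measure transcript and compare reporters with no promoter, the native promoter, and junction plus promoter, checking that they grow similarly. These can implicate the missing copy without proving it necessary. For the meeting, say that wrinkling survives one insertion whose position is still unknown.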